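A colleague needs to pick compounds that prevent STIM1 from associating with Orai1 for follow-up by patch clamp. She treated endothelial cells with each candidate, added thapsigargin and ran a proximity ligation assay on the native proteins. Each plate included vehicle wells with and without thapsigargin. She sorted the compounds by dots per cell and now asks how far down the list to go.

Review: Hold off on a cutoff until the readout is validated. Emptying the stores clusters these proteins and can enlarge dots without adding any, so an effective blocker might leave the count untouched. Reanalyse the vehicle wells at a fixed threshold, without splitting dots, for count, integrated intensity and mean area (positive area divided by count). Lock in whichever best separates stimulated from unstimulated wells from run to run, and only then rank the compounds. Whether counts respond varies between labs for untested reasons, which makes this check on her own plates essential.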